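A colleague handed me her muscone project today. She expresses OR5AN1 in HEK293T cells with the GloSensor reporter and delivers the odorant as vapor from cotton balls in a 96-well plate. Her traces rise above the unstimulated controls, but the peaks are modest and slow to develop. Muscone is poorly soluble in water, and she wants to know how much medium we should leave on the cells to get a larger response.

Most people would begin by drawing the wells down to about 20 µL, reasoning that a greasy molecule needs the shortest possible trip through water. I would expect that to shrink the peak roughly threefold relative to 50 µL. Hydrophobic odorants are not exempt. The diffusion argument ignores what happens to the cells, which may dry, suffer osmotic stress or run short of substrate.

My default will be exactly 50 µL throughout the plate. It is a thinly tested starting point, so I will lay out one series from 20 to 70 µL in steps of 10, omitting any volume that touches the cotton.

Each volume needs muscone wells, unstimulated wells and wells with forskolin mixed into the medium at a fixed final concentration. I will subtract the corresponding unstimulated trace and report each peak as a percentage of the corrected 50 µL peak, across three separate experiments. If forskolin responses sink along with muscone responses, delivery is probably not the culprit.

I must look at raw baselines too, since a dim well can produce an impressive fold change. Once chosen, the volume stays fixed.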